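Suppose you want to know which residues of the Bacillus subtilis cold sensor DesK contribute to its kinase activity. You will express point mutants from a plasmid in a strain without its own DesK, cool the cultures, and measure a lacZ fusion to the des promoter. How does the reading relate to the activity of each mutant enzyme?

Assay autophosphorylation directly for every mutant whose reporter looks normal. The reason follows from how the signal arises.

1. Phosphate supply depends roughly on kinase abundance multiplied by activity per molecule.
2. That supply sets the level of phosphorylated regulator, which drives the promoter.
3. Promoter output has a ceiling. If a supply of S reaches it, every supply above S gives the same reading.
4. Wild-type output at that ceiling therefore sets only a lower bound on activity, whereas a dead kinase still shows up.

This is the probable, though unconfirmed, explanation for weakened Vibrio harveyi CqsS variants that fully repress light when expressed from a plasmid. Their weakness is evident from reproducible gel bands, without rate measurements. Whether DesK hides defects too is an open question, which you can check by comparing wild type, a known weak mutant and an inactive one in your reporter.

To measure the enzyme itself, incubate equal amounts of purified mutant and wild type with [γ-32P]ATP and compare labeling on a gel. If a mutant labels faintly despite normal lacZ output, conclude that it is impaired in vitro.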